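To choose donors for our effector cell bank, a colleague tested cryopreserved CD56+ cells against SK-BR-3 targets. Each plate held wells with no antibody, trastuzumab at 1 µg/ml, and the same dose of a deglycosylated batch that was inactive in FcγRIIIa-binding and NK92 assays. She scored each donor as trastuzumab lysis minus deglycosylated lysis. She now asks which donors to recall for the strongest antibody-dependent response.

Rescore every donor as trastuzumab lysis minus that donor's no-antibody lysis before recalling anyone. Primary CD56+ cells are so much more sensitive than NK92 cells that deglycosylated trastuzumab can still trigger killing. Despite a roughly 200-fold potency loss, expect around two-fifths of the parent's lysis at this dose. Her score penalises donors who respond well to weak stimulation, so it could discard the very people she wants.

Confirm the new shortlist with matched titrations of both preparations, and regard the deglycosylated batch as active wherever it exceeds the antibody-free wells.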